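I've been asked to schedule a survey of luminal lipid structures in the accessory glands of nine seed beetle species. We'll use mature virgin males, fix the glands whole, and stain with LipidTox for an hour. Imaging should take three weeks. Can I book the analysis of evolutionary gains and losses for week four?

That timetable assumes that a reagent penetrates nine different coverings equally. Where a covering is tighter, whatever lies beneath gets undercounted. I'm reminded of cysteine pairs deep in a protein, which peroxide can barely oxidise although it handles exposed ones well, probably because the fold denies it entry.

In Drosophila, an intact gland can keep dye out in one species and not in its relatives. For beetles that's only a suspicion, but it would put invented losses on our tree.

Week four should go to the negatives, provisionally coded unknown. I'll keep spare males, puncture their glands and restain, with any positive species as a handling control. New signal would point to blocked access. Absence will require retained, exposed contents that stay dark with a second dye too, and nothing similar by label-free imaging. Then I'll book the analysis.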